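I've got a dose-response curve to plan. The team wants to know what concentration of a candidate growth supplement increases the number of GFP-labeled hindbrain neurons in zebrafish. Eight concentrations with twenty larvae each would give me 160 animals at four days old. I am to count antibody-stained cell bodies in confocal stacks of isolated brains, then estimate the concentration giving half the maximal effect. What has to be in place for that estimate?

Before dosing anything, I'll test whether I can free countable brains from ten spare larvae with trichloroacetic acid and collagenase. That treatment can make larvae fall apart around an intact brain, whereas 160 hand dissections would tempt me to cut the replication my curve needs.

I'll anesthetize the spares and fix them for several hours at room temperature in 2% trichloroacetic acid in PBST, which is PBS plus 1% Triton X-100. After washing, they get 10–20 minutes of rocking in collagenase, 1 mg/mL in PBS. At the first breakup, or at 20 minutes, I'll wash several times in PBST and swirl gently.

Anti-GFP shows cell bodies in four-day brains prepared like this. Recovery has no established figure, so my own tally will set the number of extra larvae per dose. A few siblings, dissected in our usual fixative, will be stained alongside.

If only dissection preserves my neurons, I'll schedule dissections. If recovery is sufficient and the cells are as easy to count, I'll digest each dose group separately and fit the curve to those counts.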